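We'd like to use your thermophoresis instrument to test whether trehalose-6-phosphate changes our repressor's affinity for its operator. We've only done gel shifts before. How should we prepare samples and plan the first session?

I'd label the operator DNA, titrate the repressor against it, and compare the Kd with and without trehalose-6-phosphate (T6P). Use the first session to get one reliable binding curve, then add the comparison.

Prepare the following:

- Order your gel shift operator as a 25 to 40 bp duplex with one 5' Cy5, after confirming that the instrument has a red channel. Anneal with a slight excess of unlabelled strand, and make a scrambled control too.
- Bring about 100 µL of repressor at 10 to 20 µM, or at least 100 times the expected Kd. Spin it for 10 minutes at top speed to remove aggregates.
- Use your gel shift buffer with 0.05% Tween 20, little glycerol and no loading dye. Exchange the protein into it, since a buffer gradient can mimic binding.
- Make 50 to 100 mM T6P in that buffer and check the pH.

Start with DNA alone at 5 to 20 nM, ideally below the Kd, and then with saturating protein. Look for smooth traces and a clear difference between the two. Next, make 16 twofold protein dilutions of 10 µL, add 10 µL of DNA to each, incubate for 20 minutes in the dark, spin and measure the supernatants at 25 °C with medium MST power. Repeat with 1 mM T6P in every tube, analysing the same time window.

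Bumpy traces suggest aggregation, so spin again or raise the salt. If spinning removes much fluorescence, DNA is precipitating with the protein and your concentrations are wrong, so use less protein or adjust the buffer. Shouldered capillary peaks indicate sticking, which coated capillaries usually fix. If the response is small, move the dye closer to the operator or try fluorescence anisotropy.

Include DNA plus T6P without protein, and use trehalose as a specificity control. If the Kd changes by clearly more than both replicate scatter and any trehalose effect, hold the protein at about 80% binding and titrate T6P for a half-maximal concentration. Plan on three independent repeats, and keep the leftover mixtures, because running a few on your usual gel gives a quick cross-check. Image the wells too, since a ligand that prevents precipitation can free probe with little change in affinity.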